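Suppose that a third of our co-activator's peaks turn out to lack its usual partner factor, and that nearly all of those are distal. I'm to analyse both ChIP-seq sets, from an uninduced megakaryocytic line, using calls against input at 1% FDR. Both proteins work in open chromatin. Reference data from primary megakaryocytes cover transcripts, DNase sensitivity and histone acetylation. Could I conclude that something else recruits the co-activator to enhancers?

I would be defining a new class by presence in one hit list and absence from another. Spurious entries fall naturally into such a class, since there is nothing real for the second measurement to corroborate. A small false discovery rate doesn't cap their number, because it deals only with chance departures from the control.

What would spurious entries look like here? For proteins of this type, they tend to be peaks outside accessible DNA, which can amount to a quarter or more of significant calls. These are predominantly distal, short of partner overlaps, and usually negative by ChIP-qPCR. I can't say what generates them, but that is just the description of my supposed new class. I could end up hunting for a recruiter that doesn't exist.

I therefore can't conclude anything until both lists are restricted to DNase-sensitive regions. The primary cells are near enough in lineage to provide the map. I'll represent every peak by its top 250 bp, demand direct overlap for both proteins alike, and recount the partnerless sites. The excluded peaks should show much less acetylation, or else I must reconsider the filter. If a sizeable accessible, partnerless group remains, I'll test about a dozen at random in two new ChIPs per protein, looking for at least twofold enrichment of the co-activator alone before proposing another recruiter.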